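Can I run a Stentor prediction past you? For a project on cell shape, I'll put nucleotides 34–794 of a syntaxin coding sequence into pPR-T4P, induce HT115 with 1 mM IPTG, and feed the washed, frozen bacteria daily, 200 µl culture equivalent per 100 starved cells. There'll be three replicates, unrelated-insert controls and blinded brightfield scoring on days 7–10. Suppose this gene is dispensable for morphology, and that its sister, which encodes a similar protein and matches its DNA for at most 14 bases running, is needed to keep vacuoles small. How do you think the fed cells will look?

The main thing to weigh is whether your construct could also silence the sister gene. Your 761-base insert can yield roughly 740 overlapping small RNA sequences per strand, each around 21–24 bases long. All the antisense ones match the intended transcript, whereas none matches the sister for more than 14 consecutive bases. Efficient cleavage generally needs more extensive pairing than that. A few guides might pair across a mismatch or cause weak repression, but they would be a small share of the pool, and they would have to remove much of the sister's product to enlarge the vacuoles. That is unlikely, and similarity between the proteins doesn't help RNAi find a target.

The other question is whether the feeding itself would alter shape. At roughly 10⁸ to 10⁹ bacteria per mL, 200 µl supplies about 200,000 to two million bacteria per Stentor daily. At around a cubic micrometre each, that is some 0.2–2 nL, against a cell volume of very roughly 10 nL. This is a substantial meal, so continued starvation is unlikely, and washing plus routine water changes should limit fouling. Freezing needn't destroy the double-stranded RNA, and the bacteria don't have to be alive to deliver it. Seven to ten days is a reasonable time for depletion, and any general feeding effect would also appear in your unrelated-insert controls.

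I expect the fed cells to look like those controls on days 7–10, with normal trumpet shapes when extended, normal contraction, and ordinary food and contractile vacuoles without persistent swelling. The targeted gene is dispensable, and the sister should keep working. Because failed knockdown would look the same, use RT-qPCR on both transcripts, with target primers outside the insert, before reporting the normal appearance as evidence of dispensability.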